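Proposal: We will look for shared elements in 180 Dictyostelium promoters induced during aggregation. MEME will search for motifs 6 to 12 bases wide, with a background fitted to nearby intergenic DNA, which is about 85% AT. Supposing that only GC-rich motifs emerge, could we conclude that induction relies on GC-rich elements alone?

Review: This conclusion rests on an absence, measured against an expectation that carries the sample's own extreme bias. Real features with that bias seem unremarkable, so a broad search tends to return those that contrast with it.

A matched background can hide homeodomain sites in AT-rich mouse promoters. I suspect that AT-rich elements could vanish here too, although that does not show that any exist. A purely GC-rich list could reflect the scoring, and would not exclude them.

To check, search again with a background from all the organism's promoters and pool the candidates. Because those promoters are also AT-rich, the models may barely differ, so add an exploratory run with a more balanced background. Control for composition afterwards, testing enrichment against dinucleotide-preserving shuffles, concentration near start sites, and conservation in related species, with correction for the number of motifs. A real element should gain support there, while an artifact of composition should not.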